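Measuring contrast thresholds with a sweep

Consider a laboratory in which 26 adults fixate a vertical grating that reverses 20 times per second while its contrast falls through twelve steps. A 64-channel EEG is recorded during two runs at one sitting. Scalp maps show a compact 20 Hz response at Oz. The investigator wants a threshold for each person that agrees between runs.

Neighboring occipital electrodes share much of their background activity, whereas this response falls off around Oz. Subtracting neighbors can therefore cancel proportionally more noise than signal. A whole-head average reference leaves most of that background in place.

After repairing bad channels, subtract the mean of Oz, O1, O2, POz and Iz from every channel, forming an approximate Laplacian. Read thresholds from one electrode, using z = (response amplitude − noise-bin mean) / noise-bin standard deviation. Amplitudes shrink, but z-scores and repeatability can improve. Evidence is limited, so compare both references on your own runs.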